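Phenylalanine differs from tyrosine by one hydroxyl group, so it is routinely used to prevent phosphorylation. In the tail of one bacterial kinase, however, that hydroxyl probably also holds neighboring subunits together. The substitution lowers polysaccharide production, suggesting that phosphorylation is required, whereas inactivating the kinase actually raises production. Even the neatest available edit can thus remove a second function and inflate the importance of the first.

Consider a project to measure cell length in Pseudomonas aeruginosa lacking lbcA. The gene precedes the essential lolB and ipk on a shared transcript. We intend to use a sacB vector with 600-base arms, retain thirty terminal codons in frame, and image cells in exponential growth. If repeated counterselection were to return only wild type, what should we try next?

The in-frame deletion is another edit trusted for its neatness. It protects translation, but any promoter or stabilizing element within the discarded DNA goes with it. The lbcA coding region may therefore resemble the hydroxyl, serving one obvious purpose and quietly supporting its neighbors. Cells dying for want of LolB or Ipk would make LbcA appear indispensable. For the kinase, the answer is to leave the tail alone. Here the gene must go, so the second function has to be supplied.

Try replacing lbcA with the gentamicin cassette aacC1, transcribed toward lolB. At this locus that allele is recoverable, while the reversed cassette and the supposedly safe in-frame deletion are not. The evidence covers one strain, and downstream rescue remains an inference. Use a cassette with its own promoter and no terminator, preserve lolB's ribosome-binding site and start codon, and counterselect in the presence of gentamicin. Keep the cassette permanently. Since envelope genes can themselves affect shape, compare downstream transcripts with wild type, and assign a length change to lbcA only if that gene alone reverses it in trans.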